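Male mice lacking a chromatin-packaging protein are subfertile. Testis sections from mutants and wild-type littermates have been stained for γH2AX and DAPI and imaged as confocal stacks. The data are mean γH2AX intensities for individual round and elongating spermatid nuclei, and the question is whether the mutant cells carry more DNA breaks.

A quick comparison could mistake altered acrosome shape for altered damage. To see why, write the background-subtracted signal in a voxel as I = C + A, where C comes from chromatin and A from any antibody bound to the acrosome.

Because the acrosome touches the nucleus, blur carries A inside the DAPI outline, and the nuclear mean becomes mean(C) + mean(A). Omitting the primary removes both terms, while sex bodies show only that C is detectable. Neither control isolates A.

A may be zero, since cross-reactivity has not been established and laboratories disagree over round spermatids. Test it by adding peanut agglutinin and looking, plane by plane at each stage, for γH2AX shaped like the acrosome.

Without overlap, the scoring region is the whole DAPI mask. With overlap, A fades beyond the blur distance, so:

Region = DAPI mask − acrosome mask dilated by measured blur.

Dilate further axially, average I over that region, and check that a wider margin preserves the conclusion. Finally, C includes normal remodeling signal around steps 9–12, so compare genotypes at matching steps.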